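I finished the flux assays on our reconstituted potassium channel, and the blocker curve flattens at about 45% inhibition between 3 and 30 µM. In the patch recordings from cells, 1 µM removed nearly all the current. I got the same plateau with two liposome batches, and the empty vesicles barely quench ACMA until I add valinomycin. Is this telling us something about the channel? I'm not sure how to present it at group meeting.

Most likely it's telling you about orientation. Channels often reconstitute facing both ways, so a poorly permeant blocker acting from one side reaches only about half. Repeat with 10 µM on both sides, loading it during reconstitution or by freeze-thaw. Nearly complete block would settle it, and protease accessibility of a terminal tag gives an independent check.

If the plateau persists, use less protein per lipid and compare initial rates, because even brief unblocked openings can equilibrate a vesicle. After that, I'd investigate voltage or lipid dependence in planar bilayers. Your empty vesicles already argue against background leak.

At group meeting, show both batches beside the patch result and say, "Block plateaus at 45%, consistent with mixed orientation, which I'm testing next with blocker on both sides."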